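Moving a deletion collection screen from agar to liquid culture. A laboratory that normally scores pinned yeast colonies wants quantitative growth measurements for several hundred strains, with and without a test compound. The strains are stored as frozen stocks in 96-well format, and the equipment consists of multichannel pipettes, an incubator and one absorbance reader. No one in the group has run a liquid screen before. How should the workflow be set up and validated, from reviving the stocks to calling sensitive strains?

I would grow the plates in the incubator and use the reader for brief timed readings, so that one instrument can handle the whole screen. Pilot everything on one plate first.

1. Revive the stocks by transferring about 3 µL into 150 µL YPD, and grow for two days at 30 °C so slow strains catch up. Spin thawed plates before unsealing to limit cross-contamination.
2. Choose the dose with a twofold series on the parent strain, aiming for 10 to 30% inhibition. Match the solvent in every well, keeping DMSO at or below 1%.
3. Validate with whole plates of wild type, aiming for variation below about 10%. Then confirm on two days that a known sensitive mutant separates clearly. Read a culture dilution series to find the linear range.
4. Include blanks and at least four scattered wild-type wells per plate. If the pilot shows edge effects, use the inner 60 wells and fill the rest with medium.
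5. Resuspend the precultures and dilute, in two steps, into paired compound and solvent plates, aiming for a cuvette OD600 near 0.01 in 200 µL per well. Unshaken yeast settle, so much thinner inocula form microcolonies that read unevenly, and smaller volumes encourage mounding. The best density can vary, so pilot several and take the lowest that gives an even lawn and matching replicates. Run three replicates on separate days.
6. Incubate unshaken in a humid box without tall stacks. Read at the start, every two to three hours during active growth, and at 24 and 48 hours. An even lawn reads reliably, so carry plates gently and resuspend fully before reading if the layer is disturbed or patchy. Use the pilot to time inoculation so growth falls within working hours.
7. Subtract blanks and calculate the area under each curve. Divide treated by untreated, normalize to the plate's wild-type ratio, and take log2. Flag strains that barely grow untreated, since their ratios are unreliable.
8. Call candidates that fall three robust standard deviations below the median in at least two replicates. Confirm with dose responses from single colonies, then check key hits by PCR and complementation.

If the readings become unmanageable, use one endpoint taken before the untreated wild type plateaus, and save full curves for the hits.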